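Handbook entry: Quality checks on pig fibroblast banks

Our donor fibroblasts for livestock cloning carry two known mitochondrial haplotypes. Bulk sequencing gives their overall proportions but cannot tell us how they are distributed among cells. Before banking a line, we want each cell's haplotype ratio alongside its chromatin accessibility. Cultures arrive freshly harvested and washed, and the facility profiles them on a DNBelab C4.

1. Reserve an aliquot for a trial, because this recipe has limited support and pig cells may behave differently.
2. Hold intact cells in 1 mL of prechilled absolute methanol on ice for 10 minutes. Isolated nuclei would lose the haplotypes. Borrowing formaldehyde from 10x protocols can cut the mitochondrial share on C4 severalfold and weaken transcription start site signal, perhaps because crosslinked DNA amplifies poorly in its droplets.
3. Clear the methanol by pelleting, rinsing in 1 mL of cold PBS and pelleting again (300 × g, 5 minutes, 4°C).
4. To admit the transposase, incubate on ice for 10 minutes in 100 µL of buffer containing only 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40.
5. Stop permeabilization by washing three times in 1 mL of NP-40-free buffer, pH 7.4 (400 × g, 5 minutes, 4°C).
6. Count with DAPI in PBS containing 1% BSA, then tagment.
7. Inspect the trial's coverage at the distinguishing sites, since shallow coverage makes ratios noisy.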